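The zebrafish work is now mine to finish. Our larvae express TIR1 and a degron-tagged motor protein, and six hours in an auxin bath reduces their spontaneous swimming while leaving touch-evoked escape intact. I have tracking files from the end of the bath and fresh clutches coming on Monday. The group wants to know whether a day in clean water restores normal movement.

Behaviours trail protein loss by different amounts, and depletion can continue long after rinsing. Escape could therefore fail tomorrow even as spontaneous swimming returns. I will first time each behaviour's decline under continuous auxin, using staggered starts and larvae of the same age at testing. Then I will measure how long protein stays low, counting both bath and washout. Any behaviour whose delay fits within that span may deteriorate, so I will test both at rinsing and 24 and 48 hours afterwards, alongside untreated siblings.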